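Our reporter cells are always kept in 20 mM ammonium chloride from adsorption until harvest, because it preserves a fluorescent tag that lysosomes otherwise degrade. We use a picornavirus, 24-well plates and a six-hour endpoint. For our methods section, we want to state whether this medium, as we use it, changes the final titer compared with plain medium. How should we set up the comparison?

This resembles a design that often gets overinterpreted, in which a sustained treatment is taken to show everything a sudden one would do. Cells may adjust during long exposure. Ammonium chloride present throughout can leave picornavirus yield normal, even though introducing it during exponential growth causes a steep drop. The error comes when someone concludes from the normal yield that acidification is unnecessary.

Your claim, however, concerns the medium as you use it. Any adjustment your cells make belongs in the answer, and sensitivity to a later addition couldn't change it. Infect matched wells, give half your usual medium after adsorption and half plain medium, and harvest both at six hours. Repeat on independent days, and report the titer ratio with its confidence interval and the treatment schedule.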